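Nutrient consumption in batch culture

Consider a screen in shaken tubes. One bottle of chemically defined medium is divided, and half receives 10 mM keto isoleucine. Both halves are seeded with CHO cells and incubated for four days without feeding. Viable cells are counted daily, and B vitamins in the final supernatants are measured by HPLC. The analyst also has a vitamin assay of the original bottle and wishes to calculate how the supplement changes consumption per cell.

Each half needs its own starting measurement. Keto isoleucine can deplete riboflavin before inoculation, perhaps by more than half at this dose. Subtracting the final concentration from that of the original bottle would count this loss as consumption. Thiamine gives no warning, because its level barely changes even though it forms adducts when warm.

Assay riboflavin in both finished media at seeding, using standard addition, and incubate cell-free tubes of each beside the cultures. Then calculate

q = (C0 − Cend − L)/IVCD,

where C0 and Cend are that culture's starting and final concentrations, L is chemical loss during incubation, estimated from its cell-free tube, and IVCD is viable cell density integrated over time.

If the media differ beyond assay variability, restore riboflavin, confirm the level, and repeat the screen. Riboflavin supplies respiratory cofactors, so a shortage could resemble a direct effect of the supplement.

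Evidence for the size of the loss is thin, and its rate and biological effect are unknown, so no fixed correction is justified. Media that match throughout use need no adjustment.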